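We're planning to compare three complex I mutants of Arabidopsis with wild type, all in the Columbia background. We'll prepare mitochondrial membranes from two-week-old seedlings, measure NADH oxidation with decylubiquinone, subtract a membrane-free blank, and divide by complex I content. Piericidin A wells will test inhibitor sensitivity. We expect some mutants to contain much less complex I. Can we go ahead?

Your readout pools everything capable of one reaction, while your conclusion concerns a single contributor. Such sums overstate that contributor, especially when it is scarce. Ecologists meet this when fungal "plant pathogen" reads from grass pots are driven by a species that probably lives on moss.

Your membranes contain alternative NADH dehydrogenases of the NDH2 type, which also reduce quinone and are insensitive to piericidin. Your blank omits them, so an inactive mutant could look both active and resistant. Purifying isn't a dependable escape: in Yarrowia, variable amounts survive affinity and size-exclusion chromatography.

Change the donor first, to 200 µM deamino-NADH, which complex I accepts and NDH2 essentially doesn't. Run it with and without 1 µM piericidin, beside NADH wells that should reveal the extra activity. Take inhibited wild type as your baseline, and normalize only rates clearly above it. At a quarter of normal content, division would quadruple mere background, so report content separately.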